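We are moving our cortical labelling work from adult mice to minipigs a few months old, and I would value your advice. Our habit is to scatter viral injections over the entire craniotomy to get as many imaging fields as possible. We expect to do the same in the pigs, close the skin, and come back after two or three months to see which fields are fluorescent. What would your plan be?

What stands out is the months-long wait in a young pig, whose skull thickens and remodels far more than a mouse's. After such a delay, sites on the lateral side of the opening are under bone, while those on the medial side remain visible. Scattering injections therefore risks losing fields and mistaking the loss for poor transduction. The growing skull may move relative to the brain, or the healing rim may close inward, but neither explanation is confirmed.

The evidence is limited and comes from Yucatans injected at about five months over the rostral gyrus, so record what happens with your own breed and location.

Concentrate the injections on the side nearer the midline, without hitting the sagittal sinus or cortical vessels. There is no proven margin, so draw every site on an image of the vasculature and choose a window you can revise. When you return, let that image lead you to each field. If one lies beneath bone, widen the hole, secure the window again and then look for fluorescence.

Give up the scattered layout, and write off no field until you have exposed it.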